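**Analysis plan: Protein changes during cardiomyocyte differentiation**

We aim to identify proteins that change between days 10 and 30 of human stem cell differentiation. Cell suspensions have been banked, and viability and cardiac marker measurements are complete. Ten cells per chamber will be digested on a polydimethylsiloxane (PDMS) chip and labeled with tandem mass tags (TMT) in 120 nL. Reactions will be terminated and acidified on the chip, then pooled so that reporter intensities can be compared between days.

Standard processing would use hydroxylamine followed by formic acid, but in PDMS this pairing risks channel darkening and bubble formation. Displaced sample could then distort our abundance comparisons. We will therefore quench with Tris, retaining our triethylammonium bicarbonate (TEAB) buffer.

After one hour of labeling, every chamber will receive 40 nL of 200 mM Tris at pH 8, giving 50 mM. Shaking will continue for 60 minutes, as a 15-minute incubation might end before mixing does. We will then introduce 160 nL of 10% formic acid to reach 5%, pool, and desalt on C18.

Because these conditions have limited, qualitative support, two checks will precede sample processing. First, a photographed blank must show no loss of clarity on acidification. If it fails, we will leave out quencher and TEAB separately to locate the cause. Second, unlabeled peptide introduced after quenching must remain free of tags, or we will increase Tris exposure.

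Before comparing days, we will search with TMT as a variable modification and report fully labeled matches separately, since counting any tagged match overstates completeness.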